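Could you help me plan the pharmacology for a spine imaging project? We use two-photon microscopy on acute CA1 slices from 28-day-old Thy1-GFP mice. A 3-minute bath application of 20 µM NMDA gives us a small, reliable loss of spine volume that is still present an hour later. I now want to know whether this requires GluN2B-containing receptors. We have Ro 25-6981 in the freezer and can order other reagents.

Order conantokin-G, which competes at the GluN2B glutamate site. This shrinkage needs agonist binding but proceeds without ion flow. Ro 25-6981 acts allosterically at the amino-terminal domain, so it can halve the current while sparing shrinkage, making GluN2B look dispensable.

1. Incubate slices in 2 µM conantokin-G or vehicle for 40 minutes before recording, and continue treatment throughout.
2. Follow about 15 spines across several dendrites, taking stacks every 4 minutes. Collect 30 minutes of baseline, apply NMDA, and image for another hour.
3. Divide each spine's background-subtracted, brightness-corrected integrated fluorescence by its baseline mean. Reject experiments with fitted baseline drift above 7%.
4. Compare animal means at 50–60 minutes, starting with eight or nine mice per group.

If GluN2B is required, expect most of the shrinkage to disappear. If it persists, check that your peptide inhibits isolated NMDA receptor field potentials by roughly two-thirds.

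Conantokin-G also inhibits mixed GluN2A/GluN2B receptors, and its selectivity is incompletely characterized, so GluN2B deletion would strengthen your conclusion.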